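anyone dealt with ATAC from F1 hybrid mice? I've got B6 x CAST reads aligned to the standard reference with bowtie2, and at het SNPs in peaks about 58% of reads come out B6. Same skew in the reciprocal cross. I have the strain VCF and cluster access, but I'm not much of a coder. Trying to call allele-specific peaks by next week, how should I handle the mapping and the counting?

That's almost certainly reference mapping bias. CAST reads carry more mismatches and align less often, and the matching reciprocal skew argues against parental effects. I'd realign to an N-masked genome and use SNPsplit, which needs very little coding.

- Run SNPsplit_genome_preparation for CAST_EiJ. It expects the Mouse Genomes Project VCF, matching your genome build. Index the result with bowtie2-build.
- Trim adapters and align with bowtie2 --end-to-end --very-sensitive -X 2000, since SNPsplit can't handle soft clipping. Keep proper pairs with MAPQ 30 or above, and remove duplicates, chrM and blacklisted regions.
- Call one peak set with MACS2 on all reads pooled.
- Run SNPsplit --paired, then count each allele's fragments per peak with featureCounts -p --countReadPairs.
- Test peaks with at least 20 assigned fragments in DESeq2, using ~ animal + allele with size factors set to 1, at 5% FDR. Leave out X and Y.

Try one sample first and check that the autosomal B6 fraction falls to about 50 to 51%. If it stays higher, drop peaks containing indels, or align to both parental genomes, building CAST with g2gtools. WASP is a good alternative if you prefer keeping your current reference, though it discards more reads.

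Analyse the crosses separately too, because strain effects favour the same strain in both, while imprinted peaks switch.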